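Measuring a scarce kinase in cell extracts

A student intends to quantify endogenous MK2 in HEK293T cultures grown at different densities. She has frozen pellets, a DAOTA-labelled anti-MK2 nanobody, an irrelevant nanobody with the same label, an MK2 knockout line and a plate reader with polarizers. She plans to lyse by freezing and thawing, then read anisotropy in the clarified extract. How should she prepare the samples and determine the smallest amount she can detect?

The obvious preparation is to lyse and spin, but with these cells and probes it leaves a high background, probably from DNA and RNA that remain dissolved. A warm nuclease incubation before the spin lowers it enough to quantify MK2. Adjusting the optics or accepting the spun blank would mistake removable background for the assay's floor.

Follow the complete procedure before changing any part. Suspend 1.5 × 10^7 cells in 300 µL of PBS, pH 7.2, containing 5 mM MgCl2, Triton X-100 and protease inhibitors. Freeze and thaw three times. Add UltraNuclease, which digests both DNA and RNA, at 2 µL per 10^7 cells, or 3 µL for this pellet. Incubate for 1.5 hours at 37 °C. Centrifuge at 20,000 × g for 20 minutes at 4 °C and keep the supernatant. Expect a lower background, though it may remain above the buffer value.

The benefit belongs to the whole step, since warming may itself break down or precipitate interfering material. On the first run, therefore, divide one lysate into three portions. Keep one on ice, warm one without enzyme and warm one with it. Spin all three and read them with the irrelevant nanobody, alongside that probe in buffer.

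A drop only with enzyme implicates nucleic acids. An equal drop in both warm portions implicates the incubation, possibly through endogenous nucleases. If all three remain high, look for failed digestion, viscosity from other cell contents, optical background or nonspecific binding. If the probe is just as high in plain buffer, examine the optics, plate and probe first. Confirm that MK2 survives the incubation, for example by immunoblotting the iced and treated portions.

Finally, treat knockout lysate identically and use it, at the samples' concentration, for replicate blanks and spiked MK2 standards. Read these with the anti-MK2 probe. Report as the detection limit the concentration corresponding to the blank mean plus three standard deviations.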